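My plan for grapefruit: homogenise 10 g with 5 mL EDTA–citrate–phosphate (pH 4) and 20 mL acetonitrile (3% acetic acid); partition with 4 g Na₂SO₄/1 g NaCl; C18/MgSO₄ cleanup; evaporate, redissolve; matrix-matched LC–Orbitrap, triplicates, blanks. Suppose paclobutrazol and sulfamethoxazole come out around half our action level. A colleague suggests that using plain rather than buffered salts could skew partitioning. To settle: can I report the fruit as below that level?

Yes, with the usual recovery and blank checks in range, I can report the fruit as below the action level for both compounds.

Plain salts would matter if they let the pH drift far enough to ionise an analyte and hold it in the water. For a result at half the limit to conceal an exceedance, recovery would have to fall to about 50% or less.

Here the pH is set before the salts go in. The citrate–phosphate buffer, the acetic acid and the grapefruit's own acids should hold it at roughly 3 to 4, and Na₂SO₄ and NaCl will barely move it. Sulfamethoxazole is the more pH-sensitive compound, but with pKa values near 1.7 and 5.7, it is almost entirely neutral in that range. Paclobutrazol is also neutral and fairly lipophilic. Both should pass readily into the acetonitrile, so buffered salts would only repeat a job already done.

I will report each triplicate mean with its uncertainty, state that both are below the action level, and keep the salts as planned.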